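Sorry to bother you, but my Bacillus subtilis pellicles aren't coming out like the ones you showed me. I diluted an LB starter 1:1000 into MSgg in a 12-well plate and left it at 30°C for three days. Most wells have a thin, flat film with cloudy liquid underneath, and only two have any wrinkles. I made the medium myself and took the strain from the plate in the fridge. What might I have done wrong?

I'd suspect the strain first. Lab strains such as 168 make thin, flat pellicles, and old plates can give poor starters. Streak NCIB 3610, or your intended strain, from the freezer and grow a fresh, rough colony to mid-log phase before diluting.

The next suspect is the MSgg, especially missing manganese or old iron solution. Check for 50 micromolar manganese chloride, 50 micromolar ferric chloride, 0.5% each of glycerol and glutamate, and pH 7. Mix it fresh from sterile stocks without autoclaving the complete medium.

To tell which it is, try the fridge and freezer cultures in both your old medium and a new or borrowed batch, three wells each. Leave the plate undisturbed, since jostling can sink young pellicles, and expect wrinkles by day three.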